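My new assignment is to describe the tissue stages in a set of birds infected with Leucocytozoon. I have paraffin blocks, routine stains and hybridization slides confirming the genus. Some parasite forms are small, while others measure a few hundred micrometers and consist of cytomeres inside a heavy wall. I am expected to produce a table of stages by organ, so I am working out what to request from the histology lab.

I should order alpha-smooth muscle actin staining and check whether those heavy walls are vessels before naming any stage. Small meronts can crowd a lumen until they resemble one megalomeront, and neither diameter nor probe signal would reveal the difference.

On sections adjacent to the H&E, I will look for labeled smooth muscle or pericytes around each structure, with normal vessels as my control. Capsules can contain actin too, so I also need vascular anatomy, meaning a cellular lining, red cells inside an intact wall, or side branches. No single finding will do.

Where stain and anatomy coincide across sections, my table will say "intravascular meront cluster," with any obstruction noted. I will reserve "megalomeront" for a parasite in one enlarged cell with a central body, its greatly enlarged host nucleus, and search extra levels for it. The remainder will be undetermined. That rule would not suit Haemoproteus or L. caulleryi in chickens.

Nobody knows how common clusters are, and the criteria are barely tested, so I will check each call on further levels.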